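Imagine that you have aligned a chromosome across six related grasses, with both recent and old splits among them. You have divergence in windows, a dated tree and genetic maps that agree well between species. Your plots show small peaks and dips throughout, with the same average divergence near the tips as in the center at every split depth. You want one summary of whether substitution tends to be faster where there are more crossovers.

The usual approach is to take the covariance of divergence and recombination over all windows, and its weakness is that the chromosome ends can dictate the answer. When they recombine heavily and also substitute faster, they can make the total positive while the interior grows steadily more negative. You would see the warning in your plots, as tips that curl higher with each deeper split.

Now recall what our grasses show. The tips match the center, even for the oldest pairs. There is no terminal excess to mask anything, so we keep the entire chromosome.

Calculate one covariance per species pair and put it on the vertical axis, with split time on the horizontal. Ancestral diversity supplies an offset, while differences in substitution rate accumulate. If that offset is roughly constant, half your slope is the covariance of substitution rate with recombination. That is the summary you wanted.

Labs have obtained mixed results on its sign, so test yours by resampling the same chromosome blocks for all pairs. When you move to another chromosome, look at its profile afresh.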